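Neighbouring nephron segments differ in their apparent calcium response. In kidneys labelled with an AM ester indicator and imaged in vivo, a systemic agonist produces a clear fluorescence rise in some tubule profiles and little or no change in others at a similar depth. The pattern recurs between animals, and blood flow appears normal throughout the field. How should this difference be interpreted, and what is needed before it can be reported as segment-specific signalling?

Treat it as a difference in indicator signal until you have shown that the quiet segments can report calcium. The likeliest explanation is unequal loading, since segments differ in AM ester access, uptake, cleavage and extrusion, with proximal tubules usually loading best. In mice, for example, subcapsular Rhod-2 AM can leave collecting ducts almost unlabelled. That bias would recur between animals despite normal perfusion. Autofluorescence, dye trapped in organelles or saturated indicator can also flatten a response. True differences in receptor expression are plausible, but so are indirect effects through blood pressure or tubular flow.

The quickest test is to compare each segment with its appearance before loading, then finish with local ionomycin, around 5 to 10 µM with calcium present. A profile that stays flat is uninterpretable. One that responds strongly to ionomycin and a physiological stimulus such as ATP, but not to your agonist, is a credible non-responder.

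Before reporting, identify segments independently, using dextran transit order or subsequent immunostaining. Subtract background for each segment, exclude focal drift, and express changes relative to both baseline and the ionomycin maximum. Include vehicle, antagonist and several doses, monitor blood pressure, and treat animals as the replicates. Check single cells too, since averaging hides asynchronous responses. Make the baseline as long as the response window, because collecting duct cells can spike spontaneously.

If the quiet profiles are unloaded collecting ducts, try micropuncture delivery into a distal tubule or the adjacent interstitium, then recheck loading. If loading can't be made adequate, use a genetically encoded indicator, ideally ratiometric, or Fura-2 in isolated tubules, which also tests whether the action is direct.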